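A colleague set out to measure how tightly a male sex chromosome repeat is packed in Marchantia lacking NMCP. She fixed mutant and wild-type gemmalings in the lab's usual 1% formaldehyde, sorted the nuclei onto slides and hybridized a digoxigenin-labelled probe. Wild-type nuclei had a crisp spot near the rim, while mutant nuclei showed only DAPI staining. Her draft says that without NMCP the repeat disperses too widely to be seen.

That conclusion would turn a failure of detection into a measurement of compaction. Fixation that suits wild type can erase even a high-copy signal in this mutant. She should repeat both genotypes at 0.1% formaldehyde, including 0.3% and 1% at the same time and temperature because the evidence for 0.1% is thin. She should count intact nuclei with signal and adopt one concentration that gives high, similar detection and preserves both genotypes, with the wild-type spot still compact and peripheral. Only then can she compare volumes, reporting detection rates beside them.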